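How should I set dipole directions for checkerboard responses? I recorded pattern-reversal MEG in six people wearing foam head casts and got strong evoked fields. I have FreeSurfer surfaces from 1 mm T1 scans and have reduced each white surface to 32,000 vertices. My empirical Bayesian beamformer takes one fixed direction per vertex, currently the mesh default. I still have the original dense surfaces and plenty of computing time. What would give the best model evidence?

Evoked fields come from currents flowing along cortical columns, which need not meet the white surface perpendicularly. A more exact perpendicular therefore buys little. Dense-mesh or patch-averaged normals move your directions by around 10°, while even clean MEG resolves only about 15°.

Use the link between corresponding white and pial vertices. It departs from the normal by around 25° and is likely to fit better.

1. Keep the pial vertices that match your retained white vertices, and reuse the white triangulation. Never decimate the two independently.
2. Leave each source at its white position w and orient it along (p − w)/‖p − w‖, where p is its pial match.
3. Compare old and new directions a and b using atan2(‖a × b‖, a · b), with both pointing outward. A mean below about 15° promises little.
4. Rebuild the lead fields and invert identical data under both models.
5. Subtract the default model's free energy, counting people above 3 and below −3 separately.

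Do run that comparison, since support is still thin and concerns fit rather than true column direction.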